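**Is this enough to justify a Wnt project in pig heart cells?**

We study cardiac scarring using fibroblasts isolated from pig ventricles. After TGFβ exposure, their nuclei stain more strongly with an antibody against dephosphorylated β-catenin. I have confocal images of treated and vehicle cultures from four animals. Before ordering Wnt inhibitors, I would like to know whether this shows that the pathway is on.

**Best answer**

It does not yet. Fibroblasts given TGFβ can accumulate β-catenin in both compartments, including the dephosphorylated protein, with no gain in canonical transcription.

Ask whether the nucleus gained more than the cytoplasm. For each cell, divide mean nuclear by mean cytoplasmic intensity, first subtracting their respective secondary-only backgrounds. Summarise per animal and pair with vehicle. Expect genuine activation, such as APC knockdown, to increase the ratio, whereas general accumulation leaves it flat or slightly lower. Published findings are mixed and pig cells may differ, so measure AXIN2 before ordering anything.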